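Reading quickly, I would take a tyrosine-to-phenylalanine mutant for an unphosphorylated protein. In the tail of one bacterial kinase, though, it can act like the phosphorylated form, probably because the swap also breaks a contact between subunits. The inferred effect on polysaccharide production comes out backwards. A tool chosen to remove one thing can take away something else.

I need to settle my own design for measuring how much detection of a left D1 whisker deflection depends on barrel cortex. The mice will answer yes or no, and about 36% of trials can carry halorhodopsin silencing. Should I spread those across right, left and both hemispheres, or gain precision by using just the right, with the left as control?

My tool could also remove something extra: the balance between the two sides. Right silencing can encourage "no" and left silencing "yes", probably through rival downstream circuits. Here I would get an exaggeration instead of the kinase's reversal, and the two-condition design would measure it very precisely. Published results are mixed, so I must find out in my own mice.

I'll take the three-way split, starting at 12% each, with matched light per site and zero-amplitude trials throughout. Against laser-off trials, I'll look for opposite unilateral changes in false alarms that disappear bilaterally. Only once bias cancels will I treat the remaining slope loss, perhaps slight, as the sensory contribution.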